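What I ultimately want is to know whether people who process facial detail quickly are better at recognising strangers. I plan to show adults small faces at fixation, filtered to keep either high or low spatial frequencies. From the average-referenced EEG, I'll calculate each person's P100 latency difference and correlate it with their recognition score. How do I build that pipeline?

The correlation is only interpretable if both latencies belong to a P100. High-pass faces like mine can produce a negative peak at O1, O2 and Oz. Searching for a maximum there could give me the time of my window's boundary, and I'd be correlating that with memory.

I'll therefore plan on PO7 and PO8 for both conditions. Since labs get different results, I'll first view each condition at all five sites, through the N170, and confirm positive lateral peaks. Merging the conditions could disguise a reversal.

My shared search window will start at 60 to 140 ms and expand for both conditions if either peak reaches an edge. I mustn't force the difference to have a particular sign, because labs disagree on whether the high-pass P100 is faster or slower, as well as weaker or stronger.

Anyone lacking a positive peak gets a missing value. For everyone else, I'll subtract low-pass from high-pass latency at PO7 and PO8 and correlate that with recognition.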